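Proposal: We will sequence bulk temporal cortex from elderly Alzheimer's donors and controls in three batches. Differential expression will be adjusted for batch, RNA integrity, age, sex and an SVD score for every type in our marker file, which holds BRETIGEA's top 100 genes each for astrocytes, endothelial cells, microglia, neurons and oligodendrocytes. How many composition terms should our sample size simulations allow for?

Review: Taking every type in a file lets availability decide the model. Scoring software produces a value even from genes with little common signal, so a design can end up budgeting for a covariate that measures nothing dependable. In aged cortex this is the trouble with BRETIGEA's oligodendrocyte progenitor markers, whose correlations sit near 0.1 and whose estimates shift with marker choice.

That list is not in this file. The five named types have marker correlations of about 0.4–0.8 in this region and age group, and are the standard adjustment set.

Simulate with all five terms. SVD scores are not constrained to sum to one, so none needs to be omitted as a reference.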